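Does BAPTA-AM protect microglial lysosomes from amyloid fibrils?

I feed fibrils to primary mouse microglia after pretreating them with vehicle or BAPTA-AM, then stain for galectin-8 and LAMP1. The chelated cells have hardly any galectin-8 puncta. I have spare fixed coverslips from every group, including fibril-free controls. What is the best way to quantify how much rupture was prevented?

Best answer: You may not have prevented any. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can erase puncta from lysosomes that are still ruptured. Co-stain your spares for galectin-3, whose recruitment can survive chelation, and segment it independently. Count positive lysosomes per cell, subtract each treatment's fibril-free mean, and compare those increases. Report galectin-8 separately as a response.

If galectin-3 holds or rises, suspect failed recruitment. It favours extensive damage, so confirm any apparent protection by preloaded dextran release. The evidence comes from human macrophage phagosomes, and your co-stain will test whether microglia behave similarly.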